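An implant designer would naturally assume that a thicker water-loving coating gives better protection against scarring. Yet a thick layer of grafted polymer can wet perfectly and scar worse than none, probably because unchecked growth roughens it, while a very short one protects. In general, a formation step can overshoot while a convenient measurement still signals success.

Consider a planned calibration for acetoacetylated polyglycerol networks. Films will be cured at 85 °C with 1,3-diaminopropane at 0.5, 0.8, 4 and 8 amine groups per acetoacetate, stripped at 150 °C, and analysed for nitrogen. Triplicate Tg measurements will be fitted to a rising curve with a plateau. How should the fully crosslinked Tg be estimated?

Diamine feed corresponds to chain growth, and nitrogen content to the reassuring wetting. The two high feeds lie beyond the optimum, so averaging them as a plateau will underestimate the attainable Tg, however well the triplicates agree.

With this diamine, Tg crests near 1.2 and then declines, although retained nitrogen stays roughly stoichiometric. Singly bound molecules probably cyclize into six-membered aminals, which join no chains and withstand stripping. Move films into the gap, at 1.0, 1.2, 1.5, 2 and 2.5, and use a fit that allows a maximum. Report that maximum with its feed ratio, and assess crosslinking separately by rubbery modulus.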